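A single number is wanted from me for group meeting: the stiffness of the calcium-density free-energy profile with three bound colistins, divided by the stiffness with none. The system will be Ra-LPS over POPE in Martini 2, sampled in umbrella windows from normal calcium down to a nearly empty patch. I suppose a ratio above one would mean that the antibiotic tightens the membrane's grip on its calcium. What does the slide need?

It needs evidence that both patches still move. Calcium-starved LPS freezes in this model, and colistin brings the threshold closer to normal density. That's the likely source of a ratio near two, whereas atomistic runs, which aren't like-for-like, give slightly below one with a single peptide. For each window, I'll compare the mean positional fluctuation of the lipid A phosphates with the unbiased, drug-free value, then inspect headgroup water maps for pinpoint peaks in low-mobility and fitted windows. Any ratio resting on frozen windows goes up marked as confounded, and "tighter grip" stays off the slide without a second force field's agreement.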